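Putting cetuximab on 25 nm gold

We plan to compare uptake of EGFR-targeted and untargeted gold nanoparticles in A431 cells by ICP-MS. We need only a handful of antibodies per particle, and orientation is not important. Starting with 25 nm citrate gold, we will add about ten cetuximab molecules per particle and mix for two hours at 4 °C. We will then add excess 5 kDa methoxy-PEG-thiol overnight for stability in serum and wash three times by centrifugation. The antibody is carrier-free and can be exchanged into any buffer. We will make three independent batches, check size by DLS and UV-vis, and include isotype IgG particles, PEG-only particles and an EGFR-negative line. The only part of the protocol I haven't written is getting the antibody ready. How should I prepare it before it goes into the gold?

The overnight PEG-thiol step is what determines how you should prepare the antibody. Unmodified cetuximab will adsorb to citrate gold, but it is held mostly by a collection of weak contacts. You then add an excess of a thiol that binds the same surface strongly and give it all night to compete. Some antibody may hold on, but there is a real risk that much of it will be displaced and discarded with your wash supernatants, though results on this differ between labs. With only ten per particle at the outset, you have little to spare, and any that remain lying flat may be partly screened by the 5 kDa PEG.

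Your checks could easily miss this. PEG alone increases the DLS diameter, shifts the plasmon peak slightly and stabilizes the particles. The isotype particles and EGFR-negative line test specificity, but if uptake is equally low everywhere, they cannot tell you that the antibody came off. Three batches could simply reproduce the loss.

Competition from carrier protein is ruled out by your stock. Since orientation is unimportant, you also have no need for glycan chemistry or hinge reduction. Light modification of lysines should leave most binding sites working.

I would give the antibody a sulfur anchor on a spacer as long as your backfill. Exchange it into 100 mM bicarbonate at about pH 8.3, which also removes any glycine or Tris that would consume the linker. Add roughly five to ten equivalents of freshly dissolved 5 kDa OPSS-PEG-NHS and leave it overnight at 4 °C, aiming for a few linkers per antibody. The OPSS disulfide binds gold without prior reduction. Remove free linker, which would otherwise compete for the surface, by repeated washes in a 50 kDa spin filter, finishing in about 2 mM HEPES near pH 8 so that salt does not aggregate the gold. Measure the protein concentration again, add it as planned, and prepare the isotype IgG identically.

I am fairly confident this will survive the backfill. As the one precaution, run a human IgG ELISA on the first batch's supernatants, using the modified antibody as the standard, to confirm that most of it stayed on the particles.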